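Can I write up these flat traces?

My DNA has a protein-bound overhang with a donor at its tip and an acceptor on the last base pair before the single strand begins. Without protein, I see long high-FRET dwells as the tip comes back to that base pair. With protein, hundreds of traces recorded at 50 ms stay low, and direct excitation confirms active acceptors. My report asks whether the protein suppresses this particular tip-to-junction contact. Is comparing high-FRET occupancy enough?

The usual approach is to compare occupancy with one dye pair, and its weakness is that a tip looping to some other spot on the duplex can go unnoticed. That calls for several acceptor positions when the claim is overall extension. Your question, however, concerns the very site carrying the acceptor, and your bare DNA shows that contact there is visible. Go ahead with this construct. Calculate the fraction of time in high FRET with and without protein, and report that the protein suppresses tip-to-junction contact detectable at 50 ms resolution.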